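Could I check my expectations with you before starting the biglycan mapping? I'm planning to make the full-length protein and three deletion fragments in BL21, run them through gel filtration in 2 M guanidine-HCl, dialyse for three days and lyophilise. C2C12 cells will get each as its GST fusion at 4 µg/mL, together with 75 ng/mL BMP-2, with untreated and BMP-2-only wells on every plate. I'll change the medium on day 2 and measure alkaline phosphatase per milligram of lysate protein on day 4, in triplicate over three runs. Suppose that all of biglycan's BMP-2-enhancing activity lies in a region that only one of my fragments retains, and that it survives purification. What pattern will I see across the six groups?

A wrong map with normal-looking controls would most plausibly come from something added with the fusion proteins, since the untreated and BMP-2-only wells contain neither GST nor bacterial material.

The first candidate is GST itself. To mislead, it would have to raise alkaline phosphatase by an amount comparable to the biglycan effect. GST has no phosphatase activity or expected osteogenic action, and 4 µg/mL is only roughly 0.1 µM of fusion. Moreover, all four proteins carry it, so the two fragments lacking the active region act as internal tag controls. Equal masses give the shorter fusions somewhat more GST, but a tag effect would then appear across the constructs and follow their size, rather than singling out those sharing one region. A GST-only well would be tidy, but the map does not depend on it.

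The second candidate is carryover from purification. Three days of dialysis with buffer changes should leave negligible guanidine. Endotoxin can persist and vary between preparations, but it would more likely dampen BMP-2-driven differentiation than enhance it. To erase the pattern, it would have to fall heavily on the active preparations in particular. Fragment wells falling clearly below BMP-2 alone would be a reason to measure it. Loss of activity through misfolding is excluded by the premise.

The expected pattern therefore has three levels, assuming the day 2 medium replenishes the treatments. Untreated cells will have very low alkaline phosphatase. BMP-2 alone will raise it, and the two fragments lacking the region will sit at about that same level. Full-length biglycan and the one fragment retaining the region will both be clearly higher. Those two should be broadly similar, although the fragment may be somewhat stronger because 4 µg/mL supplies more molecules of a smaller protein.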